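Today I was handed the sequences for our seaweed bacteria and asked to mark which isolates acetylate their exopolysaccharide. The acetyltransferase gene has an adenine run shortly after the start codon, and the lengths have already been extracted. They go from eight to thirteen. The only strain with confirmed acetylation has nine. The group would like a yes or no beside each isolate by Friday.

A rushed table would say yes to twelve merely because it stays in frame. But twelve adds a lysine, and one extra residue can inactivate an enzyme. The precedent is a single, different transferase, so I can't assume no either. I'll put yes for otherwise identical nines, no for frameshifts, and "in frame, unresolved" for twelves, excluding them from the positive count. Then I'll request acetylation assays on several independent twelves, with active and frameshifted controls, checking run length and polymer production. Only consistent results will change that entry.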